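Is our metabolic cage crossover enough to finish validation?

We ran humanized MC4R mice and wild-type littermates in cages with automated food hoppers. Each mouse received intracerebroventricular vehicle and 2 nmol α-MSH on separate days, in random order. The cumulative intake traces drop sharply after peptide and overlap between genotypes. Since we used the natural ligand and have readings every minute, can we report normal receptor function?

Not yet. At 2 nmol, even a weakened receptor can suppress feeding fully, and finer recording cannot remove that ceiling. Find the smallest α-MSH dose that reliably works in your wild types, then repeat the crossover with vehicle, that dose and five times more. Try 40 and 200 pmol, checking them in a pilot because supporting evidence is sparse. Test the genotype-by-dose interaction, accounting for repeated measurements. Traces that separate at the lower dose and converge at the higher indicate reduced sensitivity. If suppression stays maximal throughout, step down again.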